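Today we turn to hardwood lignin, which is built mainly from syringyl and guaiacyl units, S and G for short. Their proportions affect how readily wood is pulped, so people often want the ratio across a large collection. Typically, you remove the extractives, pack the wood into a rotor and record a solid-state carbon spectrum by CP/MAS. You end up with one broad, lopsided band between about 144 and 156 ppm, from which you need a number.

Since softwood lignin is nearly pure G, it seems natural to match a softwood spectrum at 148 ppm, take it away and call the rest S. Expect a fair ranking from that, but ratios about half as large as they should be, with too little spread. Softwood carries intensity near 153 that hardwood G apparently doesn't match, so you are probably discarding S.

The better route is to model the band. Put an S line at 153 and G lines at 148.5 and 146.5, adding any neighbors that intrude. Make them pseudo-Voigt, initially 90% Gaussian. Refine them on one typical sample, keeping the centers within about 0.1 ppm. Now comes the essential move: fix everything except the amplitudes for the whole collection. Otherwise, overlapping lines can trade area differently in every sample. S/G is the area at 153 over the two G areas combined.

Do this about seven times, taking the starting Gaussian share down to 10%, and quote the mean and standard deviation. That scatter reflects fitting sensitivity only. Laboratories report mixed results, so compare some of your own samples with HSQC, remembering that it is semi-quantitative too.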